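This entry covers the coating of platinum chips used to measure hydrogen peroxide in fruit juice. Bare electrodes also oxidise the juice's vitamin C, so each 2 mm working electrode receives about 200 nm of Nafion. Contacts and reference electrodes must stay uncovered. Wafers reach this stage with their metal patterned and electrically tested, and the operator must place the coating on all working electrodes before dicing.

1. **Open wells in 15–20 µm of resist, such as AZ 4620.** This choice matters most, because deep wells help each pad dry in isolation. Wet depth is dry thickness divided by solids volume fraction, here 200 nm ÷ 0.003, or nearly 70 µm. A 2 µm resist, although ten times the final coating, may stay flooded and leave a sheet that tears on stripping.
2. Combine one part 5% Nafion with five parts isopropanol, and spin for 3–10 seconds at 750–1000 rpm to obtain a submicrometre film.
3. Bake for 20 minutes in a 120 °C convection oven to help it bond.
4. Establish liftoff solvent, time and agitation on a coupon, because baking can make resist harder to remove.
5. Profile the coupon's pads and edges, since wells can retain extra liquid. Correct thickness through dilution or speed.
6. Count absent and bridged pads before committing a wafer, as the recipe reflects just one laboratory's work at millimetre scale and above. Treat bridging by applying less Nafion before trying shallower wells.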